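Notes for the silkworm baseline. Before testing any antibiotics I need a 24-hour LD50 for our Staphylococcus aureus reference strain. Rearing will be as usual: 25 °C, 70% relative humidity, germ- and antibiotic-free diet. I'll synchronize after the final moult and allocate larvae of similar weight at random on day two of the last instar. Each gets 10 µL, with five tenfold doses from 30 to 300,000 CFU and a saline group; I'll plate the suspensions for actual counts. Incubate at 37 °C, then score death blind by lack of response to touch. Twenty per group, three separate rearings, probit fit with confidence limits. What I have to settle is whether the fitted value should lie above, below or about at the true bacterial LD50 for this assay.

Let's ask what could shift the curve. We move larvae from 25 °C to 37 °C, and if heat killed some independently, an uncorrected fit would put the LD50 too low. We would need substantial background mortality for that to matter against tenfold dose steps. Prolonged heat harms silkworms, but healthy last-instar larvae should generally survive one day, and on day two they are well short of spinning. Our saline group shares both the heat and the puncture, so we will see any losses directly.

Warmth may also speed bacterial growth and weaken host defences, making the LD50 lower than at 25 °C. But we have defined this assay at 37 °C, so that belongs to the value we want.

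Could we miss the midpoint? Our doses span four orders of magnitude, which gives us a good chance of bracketing it, and plating corrects the nominal doses.

So we should expect the fitted value to lie about at the true LD50 for this assay, within its confidence limits. We fit against log plated dose, check that mortality crosses 50%, allow for natural mortality if any saline larvae die, and report it as the 24-hour LD50 at 37 °C.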